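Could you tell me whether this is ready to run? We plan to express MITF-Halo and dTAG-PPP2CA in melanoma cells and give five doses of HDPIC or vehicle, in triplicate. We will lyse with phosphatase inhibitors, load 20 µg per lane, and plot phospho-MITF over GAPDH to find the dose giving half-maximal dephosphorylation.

Your plot assumes that the substrate stays equally plentiful as more compound binds to it. Yet a molecule meant only to bring two proteins together can also cause one to be lost. If that loss grows with dose, it draws a convincing potency curve without any catalysis.

GAPDH corrects for the lysate loaded, but says nothing about how much MITF remains in it. Any depletion would exaggerate dephosphorylation, and your half-maximal dose might describe protein loss alone.

HDPIC, a chloroalkane, does this to the related fusion TFEB-Halo, whose band weakens with dose and never shifts. The same phosphatase rapidly dephosphorylates TFEB through a non-covalent bridge. The reason is unsettled, and MITF may behave differently, so your pairing needs its own test first.

Add lines expressing inactive PPP2CA H118Q and dTAG alone, matched for expression, and dose all three. Plot total MITF over GAPDH separately from phospho-MITF over total MITF. True dephosphorylation should lower the second ratio only with active enzyme. If MITF simply fades in every line, replace Halo with bromoTAG and repeat the test with BDPIC, beginning at 100 nM for two hours.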